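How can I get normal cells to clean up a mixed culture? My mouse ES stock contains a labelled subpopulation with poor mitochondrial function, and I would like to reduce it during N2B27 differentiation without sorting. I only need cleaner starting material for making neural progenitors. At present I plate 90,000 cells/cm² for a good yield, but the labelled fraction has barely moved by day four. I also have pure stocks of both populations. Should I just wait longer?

Try thinning the culture first, to around 20,000 cells/cm², and use more dishes to make up the yield.

Your unwanted cells are kept alive by ATF4, which amino acid scarcity induces. Healthy neighbours can remove them only when L-proline is available to switch that response off. A heavy culture probably consumes its proline, so waiting may simply prolong their protection.

Set up 10,000, 20,000 and 40,000 cells/cm² beside your current condition, with pure cultures at each total density. Renew the same volume of medium every day, keeping proline at approximately 0.2 mM. Spiking in an additional 0.5 mM would harm the cells you want as well.

Count at three and four days. For the labelled cells, take final number over starting number, then calculate removal as 1 − (that ratio in the mixture / that ratio in pure culture). Keep the best-scoring density at which pure cultures grow properly.

Experience with density is inconsistent across labs, so verify the benefit on a small scale. Check the remaining labelled fraction too, because clearance may be incomplete.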